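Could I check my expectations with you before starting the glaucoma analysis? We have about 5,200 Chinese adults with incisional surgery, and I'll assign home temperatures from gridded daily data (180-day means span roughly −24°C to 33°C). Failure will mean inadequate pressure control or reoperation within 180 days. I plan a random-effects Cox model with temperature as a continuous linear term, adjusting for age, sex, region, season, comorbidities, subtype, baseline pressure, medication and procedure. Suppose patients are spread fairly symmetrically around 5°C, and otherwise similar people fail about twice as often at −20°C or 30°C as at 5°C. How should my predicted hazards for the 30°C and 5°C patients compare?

Let me start with the pattern you're supposing. Relative to 5°C, the log hazard is about 0.69 higher at −20°C and about 0.69 higher at 30°C. That's a U shape, with the two high points each 25 degrees from the bottom.

Now, what can your model draw? A linear temperature term gives one coefficient, so every extra degree multiplies the hazard by the same factor across the whole range. The cold half of your data asks for a negative slope, and the warm half asks for a positive one. If most patients were on one side, that side would dominate and you'd still see a trend. But yours are spread fairly symmetrically around the minimum, with equal rises on either side, so the two should very nearly cancel.

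The coefficient will therefore be close to zero, and the predicted ratio for 30°C against 5°C, which is exp(25 × the coefficient), will be close to 1. Sampling noise or some imbalance after adjusting for region and season could tilt it either way, but that tilt wouldn't describe the real curve. Having 5,200 patients only makes the misleading flat line more precise, and neither the covariates nor the random effect can supply the missing bend.

I'd replace the linear term with a restricted cubic spline, with about four knots set in advance, and use 5°C as the reference. Test the overall association and the nonlinearity, then plot the curve with confidence intervals and report the cold and hot contrasts separately. Expect wider intervals towards the extremes, where there are fewer patients.

So, as planned, your model will predict nearly the same hazard at 30°C as at 5°C, a ratio of about 1, even though the true ratio is about 2. With the spline, you should recover something near that doubling.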